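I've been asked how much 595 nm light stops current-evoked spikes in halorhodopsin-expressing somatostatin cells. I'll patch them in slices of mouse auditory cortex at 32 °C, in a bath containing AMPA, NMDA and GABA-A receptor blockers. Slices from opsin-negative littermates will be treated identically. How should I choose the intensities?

Heating is the obvious concern, but the opsin-negative slices will reveal any effect of light alone.

Finding complete silencing means pushing hard, and hard treatment can disable the thing being measured. Barium chloride, used to injure muscle, also kills the stem cells whose response is wanted. In awake cortex, strong interneuron suppression can erase sensory responses and leave persistent bursting, probably by unleashing recurrent excitation. Reports are mixed and there's no known threshold, so in an animal I'd raise the light only until spontaneous firing clearly rose, then check light-off activity against its original state.

That runaway needs neurons to excite each other, though, and my bath blocks fast glutamate transmission. My spikes come from the pipette, with no network state to preserve. I'll run an ordinary series of brief pulses across the full range, plot spike count against intensity, and read off where it reaches zero.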